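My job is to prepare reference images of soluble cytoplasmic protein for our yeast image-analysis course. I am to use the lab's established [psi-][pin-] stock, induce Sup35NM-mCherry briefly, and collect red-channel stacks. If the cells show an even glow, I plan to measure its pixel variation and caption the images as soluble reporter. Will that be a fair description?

The stock is already known to be [psi-][pin-], and that settles how I read it. It has no Sup35 prion aggregates for the reporter to join, and without [PIN+] I don't expect a brief induction to start any.

I would think differently if these pictures were meant to establish prion status. Overexpressed Sup35NM-mCherry usually looks diffuse in [PSI+] cells too, so an unknown strain would need Sup35NM-GFP with a known positive beside it. Here there is nothing to miss, and GFP would give the same even glow.

What I need, then, is ordinary imaging practice. I'll induce the culture, use untagged cells to gauge autofluorescence, keep the exposure below saturation, and hold the settings constant. I'll measure pixel variation within the cytoplasm, leaving out the vacuoles. The fusion is heavily degraded in cells, so the caption should refer to signal without claiming that all of it is intact protein.

I'll keep the construct and caption the images "Soluble Sup35NM-mCherry signal in an established [psi-][pin-] strain."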